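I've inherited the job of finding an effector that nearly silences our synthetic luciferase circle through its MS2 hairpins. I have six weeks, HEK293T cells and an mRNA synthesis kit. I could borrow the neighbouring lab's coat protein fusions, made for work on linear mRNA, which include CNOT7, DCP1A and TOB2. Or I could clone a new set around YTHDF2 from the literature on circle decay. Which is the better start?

What draws me to cloning is the idea that a tool must be matched to the target's structure. That would be compelling if each protein worked solely through its own chemistry. But pinning a protein to an RNA probably also concentrates its associates there, and they may have quite different requirements.

The borrowed set looks useless only because my RNA has no ends. Rejecting it could cost me most of the six weeks and yield something weaker, since YTHDF2 gives only about 40% repression, admittedly on circles made from plasmids.

I'll borrow. CNOT7 and DCP1A can each bring synthetic-circle output down by over 90%. That is an empirical fact about those two, which enzymology wouldn't predict: CNOT7 represses without its catalytic activity, and the decapping enzyme DCP2 fails in plasmid assays. TOB2 has only plasmid support, so it waits. I'll transcribe the first two as capped, tailed mRNAs, mix each 6:1:1 with RNase R-treated target and hairpin-free Renilla circles, and keep whichever lowers firefly/Renilla furthest against a Flag fusion at 48 hours.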